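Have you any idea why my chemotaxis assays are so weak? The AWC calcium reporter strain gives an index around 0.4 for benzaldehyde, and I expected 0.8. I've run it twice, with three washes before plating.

My best bet is the assay conditions, but AWC reporters can themselves impair chemotaxis, and two runs can't separate these. Run N2 alongside your strain, with three plates each on two or three days.

If N2 is also low, check these in order:

- Benzaldehyde oxidizes in air, so use a fresh bottle and dilute it 1:200 in ethanol that day. High concentrations can repel. Spot 1 µl opposite an ethanol control, with 1 µl of 1 M sodium azide at each spot.
- Wet plates or leftover liquid trap worms. Dry the plates with the lids off, wick away the drop, and score 100 to 150 animals after an hour at about 20°C.
- Starved, crowded or mixed-age cultures give variable results. Use well-fed young adults, and finish washing within about 15 minutes. Three washes is enough.

If N2 reaches about 0.8 and the reporter stays low, suspect calcium buffering, promoter effects or a background mutation. Test diacetyl at 1:1000, which is sensed by AWA, since a normal response points to an AWC problem. For an extrachromosomal array, compare with nontransgenic siblings. For an integrant, outcross about four times, and switch to a dimmer line if that fails.

Count the worms left at the origin separately, because they can drag down the index even when the others choose correctly.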